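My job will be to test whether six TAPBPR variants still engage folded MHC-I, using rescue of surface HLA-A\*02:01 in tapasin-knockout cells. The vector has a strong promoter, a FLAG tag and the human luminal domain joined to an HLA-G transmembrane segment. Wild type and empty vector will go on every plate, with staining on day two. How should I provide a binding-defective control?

The customary choice is TN6. That means overexpressing a slightly altered protein and calling it dead, which gives me pause: a surviving activity can become conspicuous when there is plenty of protein. But it has to feed the readout. It does so with TAPBPR's native anchor and tail, where TN6 stays largely inside the cell and rescues, probably by chaperoning nascent MHC-I.

My vector has the HLA-G anchor instead. This form reaches the surface, and on this allotype wild type rescues while TN6 does not. So I'll put TN6 into the same vector, run it as my negative control, and score the variants as (variant − vector)/(wild type − vector).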